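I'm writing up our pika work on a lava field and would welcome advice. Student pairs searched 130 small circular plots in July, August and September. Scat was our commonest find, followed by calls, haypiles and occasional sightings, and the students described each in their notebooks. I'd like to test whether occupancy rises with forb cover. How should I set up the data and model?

Start with the notebooks, because scat can be either proof or a hint. Mark fresh, mucus-bound pellets ("stuck", "stacked", "perched" or "clustered") as unambiguous, along with confident sightings and fresh scat accompanying a fresh haypile on the same visit. Mark other fresh scat, lone haypiles and calls as ambiguous. Enter zero for old sign and calls not clearly within the circle.

Students will still have misjudged some pellet ages and caller positions. A single combined detection column would accept those errors, tending to raise occupancy and flatten your forb relationship.

Instead, keep binary histories by sign and grade. Use z ~ Bernoulli(ψ) for occupancy, regress logit(ψ) on forbs, and fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s) by MCMC. Every history type gets its own true (p) and false (f) detection probabilities, with f = 0 when unambiguous. Confirmed plots then let the model distinguish them. Consider forb cover as a predictor of haypile detection too.

Check posterior predictions for each sign, since the model assumes independence given occupancy and faultless confirmations. Compare fits with pooled signs, with all f at zero, and without the scat-plus-haypile rule, which rests on expert judgment.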